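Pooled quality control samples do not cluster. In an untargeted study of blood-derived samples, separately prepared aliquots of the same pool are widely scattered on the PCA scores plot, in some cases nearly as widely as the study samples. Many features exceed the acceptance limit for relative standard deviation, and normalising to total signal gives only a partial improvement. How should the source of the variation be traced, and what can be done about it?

Inconsistent preparation is the likeliest source, followed by instrument drift and erratic injection. Partial improvement after normalisation suggests compound-specific variation beyond simple volume errors.

First plot QC intensities and internal standards against injection order and preparation batch. Then inject one extract six times alongside six fresh preparations.

If only the preparations scatter, mix the thawed pool thoroughly, prewet tips, standardise solvent ratio, timing and temperature, and avoid disturbing pellets. Affected samples may need re-extraction. If scatter persists with acetonitrile precipitation for reversed-phase LC-MS, try bringing serum or plasma to 1% formic acid before adding solvent. This can tighten replicates, mainly in positive mode, possibly by freeing protein-bound metabolites. Test on the pool first, and re-extract everything if you switch.

If repeat injections drift, clean the source, condition with about ten QC injections, and apply QC-based LOESS correction to existing data. If they jump randomly, check vial fill, bubbles and spray stability. If raw peaks look consistent, fix the integration and alignment.

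Finally, drop features still above 30% RSD, and rerun if most fail, because correction cannot remove random error.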